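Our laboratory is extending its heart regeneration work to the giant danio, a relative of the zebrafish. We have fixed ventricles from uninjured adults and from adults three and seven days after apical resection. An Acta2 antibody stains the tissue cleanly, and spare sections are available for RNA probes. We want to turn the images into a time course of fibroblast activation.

Identify fibroblasts independently, as col1a2-positive, fli1a-negative cells, and track their abundance and their postnb and fn1a/b expression. An Acta2 count sums stained fibroblasts and other stained cells, so it follows activation only if fibroblasts induce Acta2 and dominate that sum. In resected zebrafish hearts, fibroblasts activate without detectable acta2 induction, while the extra Acta2+ cells under broad metalloproteinase inhibition lack a col1a2 reporter. Giant danio may differ, so co-stain, exclude vessels, and divide Acta2+ fibroblasts by all Acta2+ cells. Until then, withhold even the description "myofibroblast-like".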